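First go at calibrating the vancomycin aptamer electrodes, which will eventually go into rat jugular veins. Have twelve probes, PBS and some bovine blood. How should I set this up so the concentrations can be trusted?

Calibrate in the freshest whole blood you can get, at 37 °C, then test that calibration on separate probes with blinded samples. Temperature and medium both change affinity and gain, so use PBS only for quality checks. Assuming methylene blue probes, I'd do this:

1. Prepare fresh 10 mM vancomycin and dilutions, correcting for salt form and certified potency. For the free base, 1 µM is 1.45 mg/L.
2. Screen all twelve in PBS for a clear peak and a reversible response to 50 µM. Scan roughly 0 to −0.45 V against Ag/AgCl at 25 mV amplitude, and choose one signal-on and one signal-off frequency between 5 and 300 Hz. Confirm that pair in warm blood.
3. Assign six probes to calibration, four to validation and two to drug-free blood to track drift. Use the reference electrode and scan interval planned for the rats.
4. Equilibrate in gently stirred, covered, heparinised blood for about an hour. Normalise each frequency to its drug-free baseline, then divide the difference between the two signals by their mean. This kinetic differential measurement should keep the drift controls flat.
5. Add about twelve concentrations from 0.5 µM to 1 mM, concentrating on 5 to 100 µM. Wait for each plateau, keep added volume below about 5% and correct for dilution, using a stronger stock for the top points.
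6. Fit a Hill-Langmuir curve, then measure independently prepared samples at 5, 15, 40 and 80 µM in shuffled order. Aim for errors within 20% and a return to baseline in clean blood.

If probes disagree, calibrate each individually. If drift dominates, try fewer scans and fresher blood.

Before implanting, check the curve in fresh rat blood, since protein binding may differ. The probes sense free drug, while your spikes are total drug, so state which you report and save plasma for LC-MS. In each rat, record 20 to 30 minutes of stable baseline before dosing.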